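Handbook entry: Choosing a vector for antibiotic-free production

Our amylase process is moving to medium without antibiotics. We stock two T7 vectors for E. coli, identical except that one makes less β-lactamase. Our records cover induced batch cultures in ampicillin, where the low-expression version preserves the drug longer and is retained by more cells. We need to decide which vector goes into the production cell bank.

Most people would bank the original, assuming that the advantage requires ampicillin. However, it can persist undiminished without the drug.

1. Grow both vectors with and without ampicillin, induced and uninduced, to separate the causes.
2. Plate every few hours, because overnight loss can hide differences.
3. Divide selective by plain colony counts to obtain retention, using agar that spares weakly resistant carriers.
4. Compare the retention gains, new minus original. If they are similar with and without ampicillin, bank the new vector. Lower marker burden is the likely, though unproven, reason.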